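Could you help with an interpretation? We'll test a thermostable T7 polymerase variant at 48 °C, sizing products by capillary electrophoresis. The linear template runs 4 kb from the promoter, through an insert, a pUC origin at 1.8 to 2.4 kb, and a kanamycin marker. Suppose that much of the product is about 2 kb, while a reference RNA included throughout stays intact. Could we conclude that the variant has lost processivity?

The intact reference would dispose of RNase, the customary suspect. However, you would be judging an enzyme on a track assumed to be featureless, and sequence inherited from a vector can contain unlisted places where even a sound enzyme lets go. Your 2 kb product would end inside the origin, so you might reject a good variant for its template's fault.

Ordinary T7 polymerase can terminate in a pUC origin about half the time, probably at an accidental terminator. Whether your variant does so at 48 °C is unknown. Make a 4 kb template from an origin-free source, putting its only T7 promoter on the forward primer. Run variant and parent on both templates at 37 °C, and the variant at 48 °C too. If the origin is responsible, the peak should vanish with the new template, which is the one to use for judging processivity.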